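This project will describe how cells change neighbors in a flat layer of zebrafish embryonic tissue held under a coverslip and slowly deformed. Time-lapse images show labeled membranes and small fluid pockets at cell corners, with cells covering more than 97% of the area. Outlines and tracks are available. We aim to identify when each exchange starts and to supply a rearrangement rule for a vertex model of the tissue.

We will estimate the exchange threshold from images before fixing it in the model. The conventional rule waits for corner pockets to touch, at center separation ℓ = α√((1−φ)/ρ), where α ≈ 2.0, φ is cell area fraction and ρ is cells per area. In confined emulsions, contacts can instead collapse with about one pocket width still flat, so that rule predicts yielding too late. This evidence is narrow and may not transfer to tissue.

For many exchanges, we will record flat length, pocket width and center separation, taking any onset of rapid shortening as the threshold. One pocket width will be our initial hypothesis. We will vary imaging interval and deformation rate, and measure φ at mid-cell height in every movie. A finite collapse length will not count as evidence of adhesion, since non-adhesive droplets also show it.

Where cells relax faster than they are deformed, we will compare measured elongation at yield with quasistatic simulations at several cutoffs, matching size variation and strain amplitude. Where ℓ√ρ exceeds about 0.3, we will report imaging estimates alone.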